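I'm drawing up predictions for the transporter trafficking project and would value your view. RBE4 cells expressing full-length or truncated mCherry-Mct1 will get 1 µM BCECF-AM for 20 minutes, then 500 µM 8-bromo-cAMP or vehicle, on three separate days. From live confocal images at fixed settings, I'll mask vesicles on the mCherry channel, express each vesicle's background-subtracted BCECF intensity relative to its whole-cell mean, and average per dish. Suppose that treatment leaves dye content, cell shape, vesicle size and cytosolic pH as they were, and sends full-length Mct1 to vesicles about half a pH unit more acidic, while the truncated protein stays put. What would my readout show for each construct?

You should see a lower vesicle-to-cell BCECF ratio with 8-bromo-cAMP than with vehicle for full-length Mct1, and essentially no difference for the truncated protein.

BCECF dims as pH falls when excited near 490 nm, and its pKa is about 7. Taking a move from pH 7.0 to 6.5 as an example, the bright form drops from roughly half of the dye to a quarter. Your measured decrease will probably be a good deal smaller, since each mask also collects light from the surrounding cytosol, and the dye responds less in vesicles that are already quite acidic. The mCherry signal tolerates this pH range well, so the masks should follow the transporter to its new location.

Could the ratio fall just because treatment brightens the whole cell? That would require more dye, a more alkaline cytosol or a change in cell geometry, and you've stipulated that all three stay the same, with imaging settings fixed. The vesicles contribute only a small part of the cell mean, and any dimming there would lower the denominator, slightly shrinking the effect. So the drop comes from the vesicles themselves.

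The truncated protein remains in the same compartments, leaving both numerator and denominator where they were. Its baseline needn't match that of the full-length protein, so compare each construct with its own vehicle dishes, paired by day. I'd write the prediction as a cAMP-dependent decrease that truncation abolishes.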